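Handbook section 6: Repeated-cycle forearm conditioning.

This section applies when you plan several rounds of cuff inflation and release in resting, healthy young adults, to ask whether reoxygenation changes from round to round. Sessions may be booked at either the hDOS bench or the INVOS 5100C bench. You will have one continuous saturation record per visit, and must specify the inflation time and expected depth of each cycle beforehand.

Each dip in the record forms as the tissue uses up oxygen behind the cuff and the oximeter converts returning light into a saturation estimate. Our two instruments give different estimates of that dip. In a single resting forearm occlusion, hDOS descends about half as steeply as the INVOS, or less, and rises more slowly. Expect a difference in later cycles too, and check its size there.

1. Assign the whole project to one bench, probe geometry and muscle. Otherwise, an equipment difference can pass for a conditioning effect.
2. Plan from that setup's values, because rates and thresholds do not transfer. Allow about 11 points per minute for the INVOS. For hDOS over brachioradialis (2.5 cm separation, about 4 mm of fat), allow an initial 4 points per minute from around 70%, with recovery near 1 point per second.
3. Begin with 3-minute inflations at systolic plus 50 mmHg. On hDOS, a steady slope puts the first trough near 60%, so a shallow dip alone is no reason to raise the pressure.
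4. Rehearse the full sequence in a few volunteers and watch for loss of the finger pulse. This verifies occlusion independently of the oximeter.
5. Check any imported first-minute slope, minimum or recovery rate against the rehearsal, preferably repeating on the same muscle with the source device after 30 minutes. Retain only figures within the volunteers' scatter, since similar baselines do not guarantee similar rates.
6. Pilot any depth target on your own bench. A time calculated for 40% on the INVOS will leave hDOS well above it.

These steps do not guarantee success. A small rehearsal catches large mismatches, may miss small ones and identifies no cause. Timed release is also unproven as an improvement on release at a target, and may widen the spread of recovery rates. Use the timed protocol by default, and switch to a piloted target when your question requires a particular depth.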